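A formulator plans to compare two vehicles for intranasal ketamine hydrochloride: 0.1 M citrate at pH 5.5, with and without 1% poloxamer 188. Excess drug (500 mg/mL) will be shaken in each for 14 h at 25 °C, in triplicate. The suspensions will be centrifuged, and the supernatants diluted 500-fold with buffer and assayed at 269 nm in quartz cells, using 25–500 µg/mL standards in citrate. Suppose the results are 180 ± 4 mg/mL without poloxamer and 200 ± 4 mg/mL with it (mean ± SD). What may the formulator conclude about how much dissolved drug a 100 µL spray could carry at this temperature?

Since absorbance at 269 nm isn't specific to ketamine, I first considered whether the vehicle could be counted as drug. After the 500-fold dilution, your samples contain 360 and 400 µg/mL ketamine, both within the standards, and only 20 µg/mL poloxamer. To create that 40 µg/mL gap, the polymer would have to absorb twice as strongly as ketamine by weight. It is a polyether with no appreciable absorbance there, and trace antioxidants would fall far short. Citrate absorbs little and is also in the standards, so vehicle interference can be dismissed.

The other question is whether the supernatants represent saturated solutions. More than half the added drug remains undissolved, and 14 hours of shaking should be ample for such a soluble salt. Stray crystals would dissolve on dilution and count as drug, but they would have to contribute about 20 mg/mL consistently to the poloxamer samples to explain the difference. That would make them obviously cloudy, so it is unlikely in clear supernatants.

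You can conclude that, at 25 °C, 100 µL holds about 18 mg of dissolved ketamine hydrochloride without poloxamer and 20 mg with it, each with an SD of 0.4 mg. Assuming the standards are expressed as the salt, that is about 15.6 and 17.3 mg of ketamine base. The gain is roughly 2 mg per spray, or 11%, which exceeds the replicate scatter, although it doesn't establish a mechanism such as micellar solubilisation. These are saturation limits, so a practical formulation should sit below them to avoid crystallisation on cooling or evaporation at the nozzle.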